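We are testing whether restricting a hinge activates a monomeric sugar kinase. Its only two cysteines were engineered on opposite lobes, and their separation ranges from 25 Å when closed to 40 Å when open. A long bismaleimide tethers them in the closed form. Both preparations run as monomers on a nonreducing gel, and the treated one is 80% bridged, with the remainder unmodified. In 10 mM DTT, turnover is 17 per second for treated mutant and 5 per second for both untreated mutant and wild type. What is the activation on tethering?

Begin with what a bulk assay measures. Let free molecules turn over at rate U and locked molecules at rate L. If their activities add, a sample with locked fraction x has the rate

v = xL + (1 − x)U.

The quantity we want is L/U, so we need to know x in each tube.

First, consider the control. If a fraction f were already locked as effectively as by the reagent, even a completely crosslinked sample would show an apparent activation of only

R = L / [fL + (1 − f)U].

Since U cannot be negative, R cannot exceed 1/f. This matters when engineered cysteines lie about 4 Å apart, because they can form their own disulfide, which may persist in 10 mM DTT. Finding U then requires a DTT titration alongside the chemically crosslinked protein.

Second, ask whether that can happen here. A disulfide bond is about 2 Å long, and these cysteines remain at least 25 Å apart. They cannot bond to each other within a molecule, and the gel shows no linked dimers. We can therefore set f to zero and use the untreated mutant in its ordinary buffer, with no titration. This gives U = 5 per second. Its agreement with wild type also indicates that the substitutions have left turnover intact.

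Third, account for incomplete tethering. The treated sample has x = 0.8, and its unmodified remainder works at rate U, so

17 = 0.8L + 0.2 × 5.

Rearranging gives L = (17 − 1)/0.8 = 20 per second.

Finally, divide to obtain L/U = 20/5 = 4. Report a 3.4-fold increase for the preparation and a fourfold activation per tethered molecule, carrying through the uncertainties in the rates and the bridged fraction.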